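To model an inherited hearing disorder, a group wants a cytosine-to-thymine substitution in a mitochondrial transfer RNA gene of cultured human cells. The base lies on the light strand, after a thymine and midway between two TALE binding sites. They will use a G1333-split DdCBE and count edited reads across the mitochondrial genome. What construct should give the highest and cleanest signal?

Edited reads appear where the rejoined deaminase reaches a cytosine. Tethering probably fixes how it faces the helix, so the two arrangements are not interchangeable. Editing favours the strand recognized by the TALE bearing G1333-N. Hence G1333-N goes on the light-strand TALE here, and G1333-C on the TALE recognizing the opposite, heavy strand. This preference comes from mouse cells, so test the swap.

Stray edits increase with enzyme abundance. Reducing expression through a 3′ ribozyme, T2A linkage or both can therefore bring them to about background, though target editing needs rechecking.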